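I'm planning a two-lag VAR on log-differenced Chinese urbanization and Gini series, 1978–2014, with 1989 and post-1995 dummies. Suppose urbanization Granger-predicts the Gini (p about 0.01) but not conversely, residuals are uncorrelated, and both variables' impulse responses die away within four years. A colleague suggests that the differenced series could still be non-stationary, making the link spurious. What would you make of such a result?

Your Granger test responds to whether the previous two years of urbanization growth improve the prediction of Gini growth, beyond its own lags and the dummies. Log differencing has already removed the shared upward drift in levels. For your colleague's mechanism to operate, the growth rates themselves would have to wander like random walks.

If that were happening with no real link, you would expect a root near one and shocks that lingered in the growth rates for many years. Yours disappear within four. As a rough guide, decay to a tenth in four years implies a dominant root around 0.55, whereas a root of 0.9 would leave about two-thirds of the shock. Short samples and step dummies do bias persistence downward, but that is a substantial gap to explain. Including each variable's own lags also protects against the classic spurious regression, which typically leaves strongly autocorrelated residuals. Clean residuals alone don't prove stationarity, but together with the rapid decay they make this objection unlikely.

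A shared one-off event could also give the signal, since you have only about 34 usable observations. Your dummies absorb the obvious candidates, the 1989 disturbance and the mid-1990s shift in mean growth. Another episode would have to be quite influential to produce p near 0.01, and nothing you describe points to one.

I would take the result at face value: urbanization growth helps predict subsequent Gini growth, with no detected prediction in reverse, and residual non-stationarity is an unlikely explanation. To answer your colleague, report the companion-matrix roots and unit-root tests on the differences, allowing for the 1995 break. Keep the claim predictive, since reforms could move both series at different lags, and remember that a short-lived response in growth can leave a lasting change in the Gini's level.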